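**Start with smooth LPS when mapping binding sites by NMR**

Smooth lipopolysaccharide (LPS), which carries the O-antigen, gives small, mappable chemical shift changes at 0.8 mg/mL in soluble E. coli LPS transport proteins. Rough LPS, which lacks it, can show no binding even in detergent, so choosing it for simplicity could make you miss a real binder. Smooth LPS is a workable start, although its advantage under matched conditions is not established. In some other proteins it erases signals across whole domains.

1. Prepare purified smooth LPS. Serotype O157:H7 works in 50 mM sodium phosphate, 150 mM NaCl, pH 8, at 25–45 °C.
2. Record an LPS-free spectrum, then add about 0.1 mg/mL, using matched buffer additions as the control. As a precaution, divide each peak's intensity by its LPS-free value before every further addition.
3. If intensities hold, increase stepwise to 0.8 mg/mL. About 2 mg/mL is also workable for the LptC–LptA complex. Do not expect saturation or fit a Kd to total LPS.
4. Map shifts above two standard deviations, which may be only 0.02 ppm, and look for clusters. Examine assembled complexes too, because they can show interface shifts that isolated partners lack.

The O-antigen may help by dispersing LPS and leaving more accessible, but this is not established. Differences in core or lipid A chemistry, weak sugar contacts or masking by detergent could also explain the contrast. Smooth LPS still aggregates, and better dispersal need not mean more free monomer: Salmonella smooth LPS forms smaller particles than rough, yet aggregates at a lower concentration.

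This mapping works for soluble LptC, monomeric LptA and their complex with one laboratory-purified serotype. It is not established for commercial preparations, other serotypes or unrelated proteins. Commercial smooth O55:B5 causes domain-wide signal loss at about 0.2 mg/mL in sugar-binding galectin-3 and 0.5 mg/mL in membrane-binding α-synuclein, probably through micelle binding. Lower doses may not recover shifts, and α-synuclein shows no change at 0.1 mg/mL.

Rough LPS remains right when your question concerns a particular rough chemotype, or when it already gives a clear, controlled signal, as in haptoglobin thermophoresis.

If you prefer rough LPS, titrate both forms in the same detergent-free buffer. This shows which preparation works, but not why. If rough LPS gives clustered, dose-dependent shifts with intensities retained, keep it. If signals vanish across a domain, report a binding domain, not a site. If spectra stay unchanged, try another assay before ruling out binding to either form. If only smooth LPS gives clustered shifts, map with it, without assuming that the site binds lipid A rather than sugars.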